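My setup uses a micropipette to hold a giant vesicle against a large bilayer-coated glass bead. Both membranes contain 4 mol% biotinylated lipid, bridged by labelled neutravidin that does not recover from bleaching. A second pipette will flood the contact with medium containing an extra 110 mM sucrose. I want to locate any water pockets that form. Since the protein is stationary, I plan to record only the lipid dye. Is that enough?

Record the neutravidin too, because it should map the pockets as dark spots. Your protein is stationary only at rest. Once trapped water lifts the membrane, stretched bonds are pulled toward the tight parts of the contact by a force that bleaching never applies, and even a packed layer yields without breaking. Acquire both colours from the first seconds, concentrating on the perimeter, where crowding should keep the spots small. Accept those that coincide with lipid bulges, and check that the summed protein signal stays level after background and bleaching corrections.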